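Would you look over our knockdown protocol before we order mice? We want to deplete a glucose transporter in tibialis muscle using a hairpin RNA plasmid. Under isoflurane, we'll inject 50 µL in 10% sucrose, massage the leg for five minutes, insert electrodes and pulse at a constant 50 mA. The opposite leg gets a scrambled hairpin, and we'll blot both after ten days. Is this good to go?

One part of your plan prepares the tissue, and another takes advantage of that preparation only after an interval. Responses to a single intervention often peak early and then ebb, so a harmless-looking handling step can use up the useful period. People studying macrophages meet this when they replace the first day's medium to remove inducing agents. The burst of inflammatory signals is already over, and later collections make distinct cell types look similar.

For you, the perishable thing is the low conductance produced by sucrose, which makes a given current generate a larger field. The massage outlasts it. You would get less hairpin expression, and might dismiss a good hairpin as ineffective. The scrambled control wouldn't reveal why.

Mouse muscle regains about 40% of the lost conductance within a minute and all of it by five, possibly overshooting. Incoming ions and dispersing fluid are the probable reasons. Expect even a minute's hesitation to cost about half your expression.

Drop the massage and fix the electrodes to the injection needle. Measure baseline conductance, then arm the stimulator with about twice the baseline voltage available. Inject and pulse without pausing, identically in both legs. Log the delay, current and voltage, and confirm that conductance during each pulse is below baseline.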